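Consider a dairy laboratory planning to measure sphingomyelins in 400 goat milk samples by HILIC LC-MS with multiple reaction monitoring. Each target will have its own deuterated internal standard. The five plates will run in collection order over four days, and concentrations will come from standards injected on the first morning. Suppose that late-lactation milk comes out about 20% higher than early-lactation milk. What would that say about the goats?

By itself, it would not establish any change in the goats. Calibration slopes in these assays are generally stable, but they can drift in large batches, most often for sphingolipids. Dividing by a lipid's own deuterated analogue does not guarantee protection. When samples share the drift:

Reported concentration ≈ true concentration × (current slope ÷ slope used).

A 20% rise in slope could therefore produce the entire difference. Fitting one pooled curve to standards from all four days would leave the false trend in place.

To separate lactation from measurement, proceed as follows.

1. Include at least one calibration curve per 96-well plate, spacing the curves evenly among the samples. Mix lactation stages across the plates.
2. Spread six quality controls (QCs) of pooled milk through each plate.
3. Reinject sealed aliquots of one calibration series and one pooled QC extract at the start, middle and end of the batch.
4. Plot the slopes and the QC analyte/internal-standard area ratios against injection order. Calculate the QCs from both the first and the nearest curve, and compare their coefficients of variation (CVs).

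If only the slopes move, examine the calibrators, since recalibrating may add error. If the reinjections hold steady but separately prepared plates differ, examine the preparation. If slopes and QC ratios both stay within replicate scatter, one curve is adequate for those plates on that instrument.

If slopes and QC ratios move together, the nearest curve should give the lower CV. For sphingomyelin d18:1/18:1 against its d7 analogue over several days, this approach can roughly halve it, and the milk QCs will show the gain for these targets. In that case, calculate each sample as (area ratio − intercept) ÷ slope from the curve closest in injection order, and interpret only the lactation difference that remains.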